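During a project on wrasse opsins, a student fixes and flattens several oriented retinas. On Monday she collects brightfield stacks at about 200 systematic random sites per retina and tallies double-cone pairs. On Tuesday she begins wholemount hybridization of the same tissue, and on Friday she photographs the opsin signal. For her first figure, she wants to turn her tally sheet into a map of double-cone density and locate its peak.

She should map her tallies as they stand, in the ordinary way.

Question 1. When would counts from a hybridization project be suspect?

They are suspect when taken from tissue that has already been hybridized. The treatment is thought to detach photoreceptors, which can reduce densities and shift peaks. The label is then best used to identify cone types, with numbers supplied by a fixed, unhybridized retina.

Question 2. Does that concern apply to her sheet?

It does not, because she counted on Monday and processing began on Tuesday. Any cones lost later had already been recorded. She has no reason to adjust the numbers or to repeat the counts in another eye.

Question 3. How does she finish the figure?

She divides the pairs at each site by the frame area in mm², treating each double cone as one unit. She checks that the coefficient of error is under 0.1. She then smooths with a Gaussian kernel matched to her grid spacing and reports the height and position of the peak.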